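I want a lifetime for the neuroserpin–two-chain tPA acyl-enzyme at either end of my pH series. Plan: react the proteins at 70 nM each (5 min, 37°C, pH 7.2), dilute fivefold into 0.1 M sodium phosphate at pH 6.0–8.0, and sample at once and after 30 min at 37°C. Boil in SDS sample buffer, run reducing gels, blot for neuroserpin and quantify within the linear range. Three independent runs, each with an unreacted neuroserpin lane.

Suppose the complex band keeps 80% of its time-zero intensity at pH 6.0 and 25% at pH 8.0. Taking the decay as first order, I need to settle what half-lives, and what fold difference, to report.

Nothing quenches the reaction at dilution, and deacylation releases active tPA, so any intact neuroserpin left over could form new complex during the chase and make it look longer lived. That would seriously distort the result only if a substantial reserve of intact serpin remained.

Here there should be little. The proteins start equimolar, and assuming a rough association constant of several times 10^5 per molar per second, five minutes at 70 nM consumes around nine-tenths of the serpin. Dilution then slows association fivefold, and neuroserpin released from the complex is cleaved and cannot react again. Even if a leftover tenth all formed complex, the true half-lives would be roughly 65–70 minutes and 14 minutes, still about fivefold apart. That generous allowance is comparable to densitometry error at the slow end, so the simple calculation is adequate.

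For first-order decay, k = −ln(fraction remaining)/30 min, and the half-life is 0.693/k.

At pH 6.0, 80% remaining gives k = 0.0074 per minute and a half-life of 93 minutes.

At pH 8.0, 25% remaining gives k = 0.046 per minute and a half-life of 15 minutes, since exactly two half-lives have passed.

The ratio is 6.2. The pH 6.0 value is the less precise because so little complex is lost: readings of 75% and 85% would give 72 and 128 minutes. I will calculate k separately for each of the three runs, against its own time-zero sample at the same pH, and give the spread alongside the mean.

I will report apparent half-lives at 37°C of about 90 minutes at pH 6.0 and 15 minutes at pH 8.0, making the acyl-enzyme roughly sixfold longer lived at the acidic end.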